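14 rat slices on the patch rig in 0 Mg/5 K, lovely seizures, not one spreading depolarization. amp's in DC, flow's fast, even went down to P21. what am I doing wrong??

Probably nothing. Submerged rat hippocampal slices in 0 Mg/5 K usually seize with little or no spontaneous SD, even at P21 with fast flow over both faces.

For spontaneous SD on the patch rig, switch to mice and lift the slice onto mesh with flow underneath, which probably improves oxygenation. Most mouse slices then give SD, but few do on glass. Record in CA3, where it usually starts, for at least an hour.

Check the rig with a puff of 1 M KCl in CA1, recording about 500 µm away in stratum radiatum. Look for a negative shift of several millivolts lasting tens of seconds, and watch at low power for a spreading transmittance wave. A wave without a shift means something downstream of the amp is filtering. If you get both, you just aren't reaching threshold spontaneously.

If it must be rat, borrow an interface chamber, where zero Mg SD in rat is well established. Failing that, these are longer shots: cut at 400 to 450 µm, hold 34°C measured at the slice, then try 8 mM potassium. Cool tissue resists SD, and a dipping objective is a heat sink, so raise it. I wouldn't go younger, as very immature tissue is more resistant. If the SDs needn't be spontaneous, just evoke them with KCl, 15 to 20 minutes apart.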